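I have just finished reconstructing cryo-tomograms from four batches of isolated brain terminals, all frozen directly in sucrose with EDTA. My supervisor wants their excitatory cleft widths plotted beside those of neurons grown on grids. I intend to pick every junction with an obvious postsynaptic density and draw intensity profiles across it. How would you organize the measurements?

Organize them by whether the postsynaptic membrane forms a sealed sac, checking through the whole volume and listing doubtful cases apart. An obvious density cannot vouch for spacing. Where only an open fragment remains, clefts can reach about 40 nm, some 30% above the intact 31 nm, so pooling would bias your plot. Sealed sacs should stay near 32 nm, making them your internal control. Support for these figures is narrow, so plot open and sealed separately for all four batches and confirm that the sealed values agree with your cultures.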